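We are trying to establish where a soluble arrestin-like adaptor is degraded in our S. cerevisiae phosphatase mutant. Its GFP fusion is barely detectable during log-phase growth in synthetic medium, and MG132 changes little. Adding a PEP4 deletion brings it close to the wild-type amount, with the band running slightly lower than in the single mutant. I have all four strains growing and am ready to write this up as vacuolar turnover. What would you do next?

That lower band suggests the rescued adaptor may have lost phosphorylation. Deleting PEP4 could alter nutrient signaling and remove the trigger for degradation, although this mechanism remains speculative. First, image your four strains with CMAC to see whether the adaptor returns in the vacuole or cytoplasm. Next, check the single mutant for luminal fluorescence and a 27 kDa GFP fragment. Then test whether phosphatase treatment erases the mobility difference. Claim vacuolar turnover only with vacuolar accumulation and Pep4-dependent GFP release. Otherwise, describe the loss as Pep4-dependent, possibly indirectly, with its location unknown.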